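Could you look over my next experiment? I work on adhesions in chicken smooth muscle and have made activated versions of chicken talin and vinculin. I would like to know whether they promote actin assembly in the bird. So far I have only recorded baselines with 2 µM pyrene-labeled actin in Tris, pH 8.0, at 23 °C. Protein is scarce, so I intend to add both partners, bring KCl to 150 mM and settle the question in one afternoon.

Move temperature and pH to the bird's values at the same time as you raise the salt. For chicken muscle, start near 41 °C and pH 7.0, with 100 mM KCl. Salt weakens electrostatic binding, and in a cool, alkaline mixture talin-vinculin nucleation can disappear well below 150 mM. Warmer, more neutral conditions favor actin assembly and can bring it back. Your afternoon could otherwise end with a negative result from perfectly good protein.

I would spend the material in this order.

1. Prepare MOPS buffer with the KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Set its pH at 41 °C, prewarm the mixture and put a probe in the cuvette.
2. Redo your baseline, which costs no talin or vinculin. Actin will assemble faster, so go below 2 µM if you lose the lag.
3. Record actin alone, with each partner and with both, varying one over the low micromolar range. Express each steepest slope as a multiple of the matching actin-only slope.
4. Reserve enough for the same comparison in 25 mM KCl, pH 7.8, at 20 °C. This tests whether your complex works, which adding filament seeds cannot tell you.
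5. If neither buffer shows stimulation, examine protein quality and construct design. Talin must be freed from autoinhibition, beyond having its vinculin sites exposed, and vinculin needs both head-tail contacts broken.
6. If the warm run works, approach 150 mM KCl gradually, holding everything else steady.
7. Verify nucleation by counting filaments in TIRF, assess capping by elongation from about 100 pM spectrin-actin seeds, and repeat with profilin, expecting much less nucleation.

The basis for this advice is narrow: it rests on activated mutants of one pair at 37 °C, with nothing established above 100 mM KCl. Check that your constructs stay soluble at 41 °C, and let your two buffers show whether they behave similarly.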